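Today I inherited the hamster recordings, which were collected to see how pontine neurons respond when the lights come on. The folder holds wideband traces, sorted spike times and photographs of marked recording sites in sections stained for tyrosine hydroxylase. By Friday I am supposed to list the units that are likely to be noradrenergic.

My first impulse is to pick the wide, notched spikes. But a slow ordinary spike is wide too, and insisting on a notch could lose most of the cells I want. I need to find troughs that arrive too late for the length of the first phase.

I will filter everything at 0.3–3 kHz, average each unit and point its main peak upward. Using one onset rule, I will time the return to baseline after the peak (D2) and the subsequent trough (D3). Taking D3/D2 cancels overall slowness. Ordinary units should sit near 1.5, which also checks my landmarks, and anything above roughly 1.7 becomes a candidate.

I cannot assume that boundary suits hamsters, since it comes from rats and lacks independent validation. With the light responses hidden, I will look for a gap in the ratio histogram and cut there, or report that none exists.

Finally, I will keep only candidates recorded among stained neurons, because shape alone admits other cell types. Even those will be listed as putative.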